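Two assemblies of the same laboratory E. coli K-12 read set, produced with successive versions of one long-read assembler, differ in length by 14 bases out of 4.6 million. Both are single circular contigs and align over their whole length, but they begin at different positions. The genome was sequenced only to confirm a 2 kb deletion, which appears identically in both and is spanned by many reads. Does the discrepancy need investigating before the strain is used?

No, the strain can be used. The deletion is identical in both assemblies and spanned by many reads, which answers the question the sequencing was meant to settle.

Because the reads are the same, the 14 bases reflect the software rather than any change in the strain. Differences this small are routine between assembler versions, and usually come from homopolymer lengths or from how the circle's ends were joined. The different starting positions are also expected, since a circular chromosome is opened at an arbitrary point to write it out.

Keep one assembly, reasonably the newer, and record the assembler version and the deletion's coordinates against the parent reference in the strain notes.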